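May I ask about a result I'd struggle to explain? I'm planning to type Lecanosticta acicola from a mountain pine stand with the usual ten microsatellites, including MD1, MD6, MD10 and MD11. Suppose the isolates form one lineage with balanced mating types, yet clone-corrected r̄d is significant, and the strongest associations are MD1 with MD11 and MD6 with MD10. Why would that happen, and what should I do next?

Those pairs share DNA: in the one assembly examined, MD1 contains MD11, and MD6 partly overlaps MD10. Such tight linkage probably lifts r̄d, but its contribution is unsettled, especially as MD6 and MD10 may score separate repeats.

Confirm the positions with blastn. Then try omitting MD11 and MD10, redefining genotypes, clone-correcting and retesting with 999 permutations. Repeat, omitting MD1 and MD6 instead. If significance disappears, drop two unrelated markers from the original ten to gauge lost power. Base your conclusion on the panels without overlaps, and report that control alongside.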